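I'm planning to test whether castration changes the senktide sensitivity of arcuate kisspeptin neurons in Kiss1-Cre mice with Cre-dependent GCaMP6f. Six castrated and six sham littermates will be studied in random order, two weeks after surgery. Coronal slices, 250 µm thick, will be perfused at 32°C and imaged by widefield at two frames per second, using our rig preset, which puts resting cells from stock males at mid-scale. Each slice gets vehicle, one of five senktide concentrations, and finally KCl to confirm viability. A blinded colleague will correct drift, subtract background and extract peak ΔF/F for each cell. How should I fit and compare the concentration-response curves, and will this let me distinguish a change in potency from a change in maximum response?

The design can separate potency from maximum response in principle, but the rig preset puts that at risk. If resting cells sit at mid-scale, the camera saturates when their brightness roughly doubles, and strongly activated GCaMP6f can rise well beyond that. Clipping would create a convincing plateau and pull the apparent EC50 downward.

It could also affect the groups unequally. Castration removes steroid feedback and tends to activate these neurons, so their resting fluorescence may exceed that of stock males. They would then clip sooner, appearing more sensitive with a smaller maximum even if their senktide pharmacology were unchanged. I am more confident about the limited headroom than about the size of this baseline difference in slices. Blinding cannot help, and normalising to KCl could conceal the problem because that response would clip too.

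Increased Kiss1 transcription is less worrying, since after recombination GCaMP is normally driven by its own promoter. Your single concentration per slice also avoids cumulative desensitisation. However, higher resting calcium could shrink ΔF/F through its denominator even with a perfectly exposed image.

Before the main series, use KCl on a pilot slice from each condition to set one exposure that keeps the brightest raw pixels below about 70% of full scale. Then average cells within slices and fit a mixed-effects Hill model, with a shared slope, castration effects on log EC50 and maximum, and a random mouse effect on the maximum. Report both contrasts with confidence intervals, and examine baseline F and unnormalised ΔF alongside them, since lower ΔF/F with higher baseline and preserved ΔF points to the denominator. If both curves level off within your five concentrations, you can distinguish sizeable changes in the two parameters. If either is still rising, they will remain entangled.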